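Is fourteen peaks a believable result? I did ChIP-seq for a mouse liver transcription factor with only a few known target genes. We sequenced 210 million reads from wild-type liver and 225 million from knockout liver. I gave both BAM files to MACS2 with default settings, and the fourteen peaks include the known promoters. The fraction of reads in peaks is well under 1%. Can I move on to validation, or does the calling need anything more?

You can move on with the calls you have. A very deep ChIP for a factor with few sites does deserve a second look when it has around ten or more times the reads of its control. MACS2 then scales the ChIP down a long way and can miss peaks that random subsets near the control's depth would reveal.

Your knockout, however, has 225 million reads against 210 million for the ChIP. The concern is the ratio, and yours is almost one to one, so hardly any scaling takes place. Thinning the ChIP would throw away information and could lose your weakest sites. Using both full files at q = 0.05 was right.

The low fraction of reads in peaks is expected, since fourteen short intervals can hold very little of a library. Relative strand correlation is a more useful quality measure here. View both tracks at each peak and around related genes, listing anything you add by eye separately. Then confirm the sites by ChIP-qPCR in fresh wild-type and knockout livers.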